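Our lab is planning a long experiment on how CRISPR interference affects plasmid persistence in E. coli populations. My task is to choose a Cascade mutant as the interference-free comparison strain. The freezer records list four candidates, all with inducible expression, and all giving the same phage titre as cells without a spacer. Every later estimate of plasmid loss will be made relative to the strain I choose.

A quick pick from those titres could give us a control that still attacks plasmids, making us underestimate the effect of interference. Successive infection cycles seem to hide weak defence, so I need to challenge the candidates by transformation.

I will induce them, the parent and a no-spacer strain before preparing at least three independent competent batches. Separate aliquots get about 10 ng of compatible empty vector, target plasmid with a functional PAM, or its escape-mutant twin by electroporation. After selection, I will convert counts to colonies per microgram and compute I = log10(empty / target) per batch, minus the no-spacer value. The parent should be near 2, with escape matching empty in all strains.

Any consistent target-specific deficit beyond baseline scatter disqualifies a candidate. I want a confidence interval containing zero and excluding 0.5, and will repeat unclear cases. That limit is only a working one, and the assay's advantage is thinly documented, so I will include a known weakened control. Even my chosen strain will only be inactive as far as this test can detect.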